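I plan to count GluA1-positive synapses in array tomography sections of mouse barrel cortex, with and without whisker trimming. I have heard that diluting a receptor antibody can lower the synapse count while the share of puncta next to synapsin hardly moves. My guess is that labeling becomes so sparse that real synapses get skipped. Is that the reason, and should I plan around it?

That is probably the reason, though it isn't established. The effect itself is real, so plan around it. In mouse cortical arrays, some validated glutamate receptor antibodies hold their synaptic share across a hundredfold dilution while detected synapses per volume drop roughly two- to eightfold.

Stain untrimmed cortex at your usual dilution and 5- and 25-fold weaker, keeping synapsin and settings fixed. Going weaker is justified if the share improves by over about 15 percentage points. Otherwise, give both groups the weakest dilution that keeps synapses per µm³ at full strength.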